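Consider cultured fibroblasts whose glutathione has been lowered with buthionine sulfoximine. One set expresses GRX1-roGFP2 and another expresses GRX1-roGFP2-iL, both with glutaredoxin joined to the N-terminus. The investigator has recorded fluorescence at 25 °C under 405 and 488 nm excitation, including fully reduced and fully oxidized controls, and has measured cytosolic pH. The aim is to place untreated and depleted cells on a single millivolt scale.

Each construct must be converted with its own midpoint. Borrowing that of the unfused protein seems reasonable, because a catalyst leaves equilibria unchanged. A covalently attached domain, however, can alter the stability of the sensor's disulfide. The working midpoints at pH 7.0 are −290 mV for GRX1-roGFP2, against −278 mV for free roGFP2, and −243 mV for GRX1-roGFP2-iL, against −238 mV for its free form. Using the customary −280 mV for GRX1-roGFP2 therefore makes results about 10 mV too oxidizing. This error cancels in differences measured with one construct, but persists when two constructs share a scale.

The evidence for these shifts is limited, and the smaller is comparable to its uncertainty. Titrate where possible, and otherwise use the fusion values above.

1. Match each sensor to potentials within about 30 mV of its midpoint. Here GRX1-roGFP2 serves for untreated cells and GRX1-roGFP2-iL for severe depletion.
2. Equilibrate free and fused proteins in parallel for 2–3 hours in degassed redox buffers at pH 7.0. Use reduced/oxidized DTT (−323 mV) for the roGFP2 pair and dihydrolipoate/lipoate (−290 mV) for the iL pair.
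3. From each background-corrected 405/488 ratio R, calculate the oxidized fraction, OxD = (R − Rred)/[k(Rox − R) + (R − Rred)]. The factor k is the 488 nm intensity when oxidized divided by that when reduced. Determine k and both endpoints with H₂O₂ and DTT, separately in solution and in cells.
4. Obtain E°′ by fitting E = E°′ + 12.85 ln[OxD/(1 − OxD)], in mV at 25 °C. A reproducible gap between free and fused curves should be accepted as real.
5. Apply this equation to cellular OxD and subtract 59.16 × (pH − 7) mV. Report the midpoints and pH.

Estimates are unreliable beyond roughly 10–90% oxidation. Near either limit, confirm the potential with the other sensor where their ranges overlap.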